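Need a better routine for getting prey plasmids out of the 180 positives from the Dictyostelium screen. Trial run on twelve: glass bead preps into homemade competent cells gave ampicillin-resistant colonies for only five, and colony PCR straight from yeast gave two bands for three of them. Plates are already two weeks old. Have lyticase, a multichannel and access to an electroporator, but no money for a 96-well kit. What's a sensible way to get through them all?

The sensible route is to identify all 180 by PCR, then rescue only one or two plasmids per distinct prey. The poor recovery is most likely dirty, dilute DNA meeting weak competent cells, and the double bands probably mean two prey plasmids in one colony.

1. Patch everything onto fresh selective plates today, and make stocks in 20% glycerol in two 96-well plates. Two-week-old colonies should regrow, but give poor PCRs.
2. Suspend a little fresh growth in 30 µl of phosphate buffer, pH 7.5, containing about 10 units of lyticase. Incubate at 37 °C for 30 to 60 minutes, then at 95 °C for 10 minutes.
3. Use 1 to 2 µl in a 25 µl PCR with prey vector primers for 35 cycles. Dictyostelium DNA is very AT-rich, so extend at 62 to 65 °C, allowing 2 minutes per kb.
4. Clean up single bands with exonuclease I and phosphatase, and sequence from the activation-domain side. Restreak double-band clones two or three times under interaction selection, then repeat the PCR.
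5. For each prey worth keeping, treat cells from 2 to 3 ml of culture with about 100 units of lyticase for an hour at 37 °C. Follow with alkaline lysis, isopropanol precipitation and a thorough 70% ethanol wash, and dissolve in 20 µl of water.
6. Electroporate 1 to 2 µl, typically at 1.8 kV in a 1 mm cuvette, recover for an hour in SOC and plate everything. Check the cells with pUC19 first, aiming for at least 10⁸ colonies per µg. If the bait is also ampicillin resistant, identify prey colonies by PCR.
7. Retransform each prey with the bait and with empty vector. For mixed clones, test each insert separately, since usually only one is responsible.

For any that resist rescue, co-transform the PCR product with linearised prey vector into the bait strain. Gap repair allows a retest without E. coli, where AT-rich inserts can be unstable.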